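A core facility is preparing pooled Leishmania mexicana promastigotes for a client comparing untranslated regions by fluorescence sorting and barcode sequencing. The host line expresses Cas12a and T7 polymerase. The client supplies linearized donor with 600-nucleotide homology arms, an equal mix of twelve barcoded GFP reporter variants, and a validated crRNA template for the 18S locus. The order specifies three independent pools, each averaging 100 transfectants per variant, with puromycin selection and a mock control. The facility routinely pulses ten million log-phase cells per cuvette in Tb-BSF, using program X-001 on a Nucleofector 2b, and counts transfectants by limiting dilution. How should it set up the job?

Each pool needs about 1,200 transfectants, or roughly one per 8,000 cells pulsed. That would be demanding for unassisted recombination, but a validated Cas12a cut, long homology arms and a repeated target make it a modest requirement. One cuvette will probably suffice, although only the dilution count can establish the yield. At 100 founders per variant, sampling variation is about ten percent, so chance loss of a barcode is negligible.

Cas12a could cut the donor as well as the chromosome, but only if the donor retained the target and its PAM, which is unlikely in a design supplied with its own validated guide. Cutting ribosomal repeats may kill some cells, but the crRNA template is transient and the count includes only survivors. T7 polymerase could also transcribe the reporter if the donor carries its promoter, yet that would apply equally to all twelve variants.

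The repeated locus could admit two different donors into one cell, attaching a barcode to the wrong fluorescence. This cannot be excluded, but occasional random pairings should mainly compress differences, and 100 founders per variant in three pools should average out much of the variation in insertion site. Puromycin could favour particular variants if the tested regions also affected resistance expression, although strong transcription at this locus makes serious bias unlikely, and barcode sequencing would reveal depletion. Nothing here justifies altering the transfection.

The facility should use its routine setup, pulsing ten million log-phase cells with donor mix and crRNA template in Tb-BSF on X-001, separately for each of the three pools and alongside the mock. It should plate the usual limiting dilutions before appreciable division, apply puromycin after normal recovery, and keep the pools separate. Pools can be released once the mock has died and the counts indicate at least 1,200 transfectants each.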